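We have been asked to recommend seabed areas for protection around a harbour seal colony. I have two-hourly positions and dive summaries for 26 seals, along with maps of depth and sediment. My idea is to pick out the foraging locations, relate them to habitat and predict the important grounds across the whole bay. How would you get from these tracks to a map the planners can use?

Seals can search tightly inside a patch and loosely around it. A pooled hidden Markov model with one search state may call the looser movement transit, dropping some animals' grounds from your map. Settle that classification first.

Fix non-diving and unreliable intervals as known states. Fit pooled models with two and three movement states, using gamma steps, zero-mean wrapped Cauchy turns and about 25 random starts. Read the three as focused search, broad search and transit, from slowest and most winding to fastest and straightest.

Map both versions. Keep the extra state if it forms a coherent pattern and leaves transit fast and directed, since BIC alone tends to reward additional states. Check whether broad search leads into and out of focused search, and how each seal's total changes.

If it holds up, fit two logistic habitat models with random intercepts for seal: search versus transit, then focused versus broad search. Map both P(search) and P(focused) = P(search) × P(focused | search). Describe these as putative foraging grounds, because slow travel and resting near haulouts can resemble searching.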